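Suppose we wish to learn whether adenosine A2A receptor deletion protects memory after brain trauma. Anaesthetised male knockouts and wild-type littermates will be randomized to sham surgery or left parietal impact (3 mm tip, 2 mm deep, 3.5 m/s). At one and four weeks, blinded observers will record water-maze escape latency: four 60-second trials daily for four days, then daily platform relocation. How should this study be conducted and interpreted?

Let's start with what the impact does besides damaging memory circuits. It can affect nearby sensorimotor cortex, and latency is distance divided by speed. To turn an illustrative 40 seconds into 25 through movement alone, knockouts would need to swim 60% faster. Swimming is usually fairly well preserved a week after unilateral parietal injury, even when beam walking is impaired, and more so by four weeks. A rough 10% speed difference would explain only about four seconds. We can check this from tracked paths and visible-platform trials.

Next, anaesthetic, water and handling all do other things, notably cooling and stressing mice. Genotype-matched shams account for their ordinary effects. Cooling during impact could also reduce injury, but would need to differ consistently between genotypes to mimic protection, which is unlikely with routine warming and matched anaesthesia.

Finally, the pool itself teaches. Mice retested at four weeks retain the task's rules, so an early advantage can carry forward. Daily relocation limits this because each position must be learned afresh, with improvement from first to second trial indicating working memory.

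We can run the study as planned, keeping body and water temperatures steady and recording speed and path length alongside latency. Our key test is the genotype-by-injury interaction, treating 60-second failures as censored. A smaller injury-versus-sham deficit in knockouts, echoed in path length, supports protection of spatial learning and memory, and swimming ability is unlikely to explain it. That conclusion applies to lifelong deletion in males, leaving treatment after injury untested.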